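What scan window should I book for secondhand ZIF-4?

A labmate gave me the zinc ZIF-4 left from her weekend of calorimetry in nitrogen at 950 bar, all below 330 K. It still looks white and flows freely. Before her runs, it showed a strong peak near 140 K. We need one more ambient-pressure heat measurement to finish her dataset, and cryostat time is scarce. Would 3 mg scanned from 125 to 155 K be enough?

Best answer: You could easily see nothing in that window. Hours in nitrogen at that pressure can turn ZIF-4 into a different material, even far below its published collapse and recrystallization limits. Expect a transition tens of kelvin higher and a signal perhaps ten times weaker. Trapped gas probably blocks some crystals, while others become a dense, inactive polymorph that vacuum is unlikely to recover.

Load more powder and scan from about 120 K toward room temperature. These estimates rest on limited evidence, so locate your own peak before narrowing the range.

Book diffraction on both sides of that peak too. Refine the shares of total mass that are dense or remain untransformed, and subtract both from one to obtain f. Dividing your measured entropy change by f gives the value for active material, or a lower bound if you miss some inactive solid. Use the uncorrected value when choosing future sample sizes.

Your result should replace the fresh scan as the companion to her pressure data, although her slope fit should contain only pressurized points. Measure again after any long storage.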